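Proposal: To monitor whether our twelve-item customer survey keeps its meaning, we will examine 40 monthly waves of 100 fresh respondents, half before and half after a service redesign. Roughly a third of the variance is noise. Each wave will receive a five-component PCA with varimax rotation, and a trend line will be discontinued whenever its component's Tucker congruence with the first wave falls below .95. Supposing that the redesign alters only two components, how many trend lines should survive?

Review: This design detects change by refitting from scratch and measuring the distance from an earlier fit. Refitted solutions move even when nothing else does. Each accommodates a new draw of error, and a rotation chosen for simplicity can fold altered dimensions into stable ones.

Your baseline is one noisy solution, and every later wave is another. After the redesign, varimax may also spread the two changed components across the three unchanged ones. Three lines ought to survive, but with 39 opportunities to fail, you could easily lose them all and conclude that the entire survey has shifted in meaning.

At this noise level, expect exactly shared components to miss .95 most of the time after varimax. Maximal congruence rotation helps but still misses often, so a value like .89 does not justify ending a series. Please standardize within waves and model all 40 together, treating the periods before and after the redesign as two clusters. Hold some loading columns identical throughout, and let zero to five vary by period. If your supposition is right, freeing two should improve explained variance appreciably, and freeing a third should add very little. Confirm that different starts agree, and continue the trend lines for the components that can be held identical at little cost.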